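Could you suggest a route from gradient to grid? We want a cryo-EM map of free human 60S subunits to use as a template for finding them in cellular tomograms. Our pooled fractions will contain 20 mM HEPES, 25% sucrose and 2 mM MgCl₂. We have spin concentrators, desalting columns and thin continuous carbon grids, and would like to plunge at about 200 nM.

Any route will change what surrounds the particles, so first ask what they might miss. An ingredient that arrives with the purification and interferes with the measurement looks like a contaminant, yet it may also be keeping the specimen intact. Take it away, and exposed parts can suffer while the interior still looks perfect.

Your nuisance ingredient is sucrose, which lowers image contrast. Free human 60S subunits can aggregate and denature without it, and with only a trace they can lose order in their peripheral rRNA, even on continuous carbon. It may shield them from the concentrator membrane or the air–water interface, though that is unsettled. A thorough cleanup could therefore give you a template with a 2 Å core that lacks surface features present in the cell.

Leave the desalting columns aside, and keep sucrose through both concentration and freezing. Dilute the pool once, sixfold, with buffer containing 9.4% sucrose, to reach 12% sucrose and 90–100 mM KCl. Concentrate to about 2 µM. Just before plunging, dilute tenfold into sucrose-free grid buffer, giving 200 nM subunits in 1.2% sucrose. Screen either side of that for clumping and contrast, and if outer rRNA is weak, try a preparation with more sucrose before adopting the map as your template.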